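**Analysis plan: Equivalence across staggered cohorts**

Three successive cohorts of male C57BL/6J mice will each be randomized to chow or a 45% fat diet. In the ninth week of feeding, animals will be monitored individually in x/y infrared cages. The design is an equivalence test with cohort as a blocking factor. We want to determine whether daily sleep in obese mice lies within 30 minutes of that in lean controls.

**Primary outcome.** Daily sleep will be scored from EEG/EMG, with both diets recorded in the same housing in every cohort. Beam pauses will not contribute to this outcome. In these obese mice, inactivity thresholds of 20, 30, 40 or 50 seconds fail to recover an EEG-established sleep excess of one to two hours a day. That exceeds our margin, so beam scoring could produce a false finding of equivalence. Neither blocking nor a larger sample corrects the measurement.

**Secondary outcome.** Following seven days of adjustment to living alone, beam interruptions will be logged every 10 seconds for 72 hours. They will be reported as locomotor activity by two-hour interval, lighting phase and whole day. We expect lower dark-phase counts with high-fat feeding.

**Decision rule.** We will model each mouse's mean daily sleep with diet and cohort as factors. Equivalence will be declared only if the 90% confidence interval for the obese-minus-lean difference in EEG/EMG sleep falls entirely between −30 and +30 minutes.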